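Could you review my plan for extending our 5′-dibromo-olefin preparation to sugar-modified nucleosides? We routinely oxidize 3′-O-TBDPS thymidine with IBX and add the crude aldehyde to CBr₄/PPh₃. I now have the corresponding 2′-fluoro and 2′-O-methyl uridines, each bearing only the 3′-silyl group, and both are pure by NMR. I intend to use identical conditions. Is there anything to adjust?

Both new substrates combine a free uracil NH with a 2′-substituent that favors the C3′-endo pucker. On these compounds, your sequence is liable to give mainly a very polar product that further heat or time cannot rescue. The pucker may let the base react with the aldehyde, though that remains a proposal.

Put your effort into N3 benzoylation before adjusting drying or reagent loading.

1. Mask each 5′-hydroxyl with dimethoxytrityl, since it would otherwise become a benzoate ester.
2. Add benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine, and allow 3–4 hours at ambient temperature.
3. Work up, then uncover the alcohol over one hour in dichloromethane containing 3% trichloroacetic acid and 3 equivalents of triethylsilane. Wash with bicarbonate and run a column.
4. Look for loss of the NH resonance and a new carbonyl at 168–170 ppm.
5. Take a trial portion through your usual oxidation and olefination, expecting around half to emerge as product.

Should polar material still dominate, establish whether the benzoyl survived before committing the remainder.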